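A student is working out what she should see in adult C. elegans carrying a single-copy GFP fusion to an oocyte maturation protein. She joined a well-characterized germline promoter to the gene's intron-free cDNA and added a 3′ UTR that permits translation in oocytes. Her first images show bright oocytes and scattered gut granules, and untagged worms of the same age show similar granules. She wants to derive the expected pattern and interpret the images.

A hasty derivation would wrongly add the intestine to the prediction just because some germline transgenes are expressed there. Following how the signal arises shows why that does not apply.

A tissue makes protein when it both transcribes and translates the message. The transcribing tissues are those specified by the promoter, plus any recruited by enhancers elsewhere in the construct. Native introns can supply such enhancers, possibly through GATA-factor sites that act in the gut, so genomic coding regions need a broader prediction.

This student used cDNA. Her native intron length is zero, so that contribution vanishes and there are no introns to scan. The usual reasoning holds: the promoter gives the germline, and the UTR narrows the protein to oocytes.

Measured brightness is then tag fluorescence plus background. The gut's tag signal therefore equals its intensity minus the mean of identically imaged, age-matched untagged worms. Constructs can be misexpressed for other reasons, so she should make this routine subtraction. If the remainder lies within control variation, she can report oocyte expression and gut autofluorescence.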